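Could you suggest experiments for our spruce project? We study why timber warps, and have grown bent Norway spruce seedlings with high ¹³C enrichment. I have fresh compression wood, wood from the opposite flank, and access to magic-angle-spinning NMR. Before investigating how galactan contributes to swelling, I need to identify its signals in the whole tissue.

The usual first choice would be direct-polarisation INADEQUATE with rapid recycling, on the assumption that galactan moves freely. Yet compression-wood galactan can be fairly rigid and disordered even when fresh. Its signals then merge with cellulose, and neither cross-polarisation (CP) INADEQUATE nor added moisture is likely to resolve them fully.

The evidence for this is limited to young pine, so check your spruce first. Compare a 1D CP spectrum with direct-polarisation spectra at 2 s and 20 s delays. If sharp galactan lines are favoured at 2 s, direct-polarisation INADEQUATE remains suitable.

If the carbohydrate lines stay broad, run CP proton-driven spin diffusion identically on both tissues. Mix for 30 ms, so that C4 mainly reveals its own residue. Take slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, then calculate compression minus k times opposite. Choose k to cancel cellulose at 89 ppm, vary it, and retain peaks that stay put. Look for a complete galactose pattern, and confirm enrichment by sugar analysis.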